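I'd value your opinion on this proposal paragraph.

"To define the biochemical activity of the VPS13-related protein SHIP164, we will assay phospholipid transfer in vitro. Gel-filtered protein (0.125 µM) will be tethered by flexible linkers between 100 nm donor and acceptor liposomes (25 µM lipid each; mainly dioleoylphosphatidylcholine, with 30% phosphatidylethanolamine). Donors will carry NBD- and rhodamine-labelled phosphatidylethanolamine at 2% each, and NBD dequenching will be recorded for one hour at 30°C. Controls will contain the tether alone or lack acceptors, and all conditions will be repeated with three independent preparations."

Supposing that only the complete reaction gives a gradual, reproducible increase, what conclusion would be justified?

I picture a SHIP164 molecule leaving gel filtration free of large aggregates and being anchored between two liposomes. An hour at 30°C is mild, and its flexible linkers let it meet each surface repeatedly. If it takes labelled lipid into its VPS13-like hydrophobic groove and releases it into an acceptor, NBD moves away from rhodamine and brightens gradually.

Could simply holding the lipid explain the signal? At 0.125 µM, a protein binding roughly ten lipids could hold about 5% of the donor lipid, so a small rise is conceivable. But that loading should also occur without acceptors, and that control stays flat, which also argues against the protein dissolving the donors.

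Could it instead fuse the liposomes? That would dilute the dyes too, and would also require the complete reaction. Each liposome has roughly 90,000 lipids and at most about 200 SHIP164 molecules on average, so it spends much of the hour held near a neighbour. Yet its bilayer is mostly well-hydrated phosphatidylcholine, only gently curved, and stable with 30% phosphatidylethanolamine. The tether-only control shows that proximity does not make it fuse. To account for the signal, SHIP164 would have to force an appreciable fraction of these membranes through a large dehydration barrier, whereas floppy linkers supply little pull and its architecture suits carrying lipids across a gap. I think fusion is much the less likely explanation, although dequenching alone cannot formally exclude it.

I would conclude that SHIP164 promotes phospholipid movement between tethered membranes in vitro, supporting its assignment as a lipid transfer protein. The evidence concerns labelled phosphatidylethanolamine and does not establish lipid selectivity, net transport, or a bridge rather than a shuttle mechanism. The paragraph is sound for that aim. To state explicitly that the liposomes remain separate, I would add an endpoint size measurement after proteolytically releasing the tethers.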